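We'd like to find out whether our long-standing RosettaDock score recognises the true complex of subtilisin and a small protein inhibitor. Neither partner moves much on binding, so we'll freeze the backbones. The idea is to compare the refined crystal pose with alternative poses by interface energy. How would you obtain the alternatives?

The natural first move is a big random-start run, but that can leave funnels deeper than the native almost empty and let a faulty score pass. Use the whole ReplicaDock protocol instead. A cheaper option, revealing slightly fewer funnels, is to keep the top 36,000 of 54,000 ZDOCK poses. Either way, refine competitors and native identically. Fail the target if a clearly deeper wrong funnel persists with bound backbones and equal refinement effort. Both searches can miss basins, so record any pass as provisional.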